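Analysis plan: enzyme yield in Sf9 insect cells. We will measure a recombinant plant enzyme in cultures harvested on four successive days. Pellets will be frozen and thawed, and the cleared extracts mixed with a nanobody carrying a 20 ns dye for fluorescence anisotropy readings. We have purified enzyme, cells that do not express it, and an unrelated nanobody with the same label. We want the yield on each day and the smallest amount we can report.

Anisotropy rises whenever the probe tumbles more slowly, whether or not it has bound enzyme. Freeze-thawing releases DNA and RNA that remain dissolved after centrifugation and can slow free probe. Standards in buffer would count this as yield, so every extract will be digested first.

We will lyse in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors, add a Benzonase-type nuclease, incubate for 90 minutes at 37 °C, and spin at 20,000 × g for 20 minutes at 4 °C.

These conditions come from human cells and the mechanism is unproven. We will therefore compare the unrelated nanobody in buffer, digested extract and extract incubated without nuclease, increasing digestion until background plateaus. An immunoblot will check that the plant enzyme remains intact and soluble. Optical checks will follow only if an offset persists.

Readings from the unrelated nanobody will be subtracted. Standards will be prepared below saturation in digested nonexpressing extract, with total extract held constant. The detection limit will be 3.3σ/slope, where σ is the standard deviation of digested blanks.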